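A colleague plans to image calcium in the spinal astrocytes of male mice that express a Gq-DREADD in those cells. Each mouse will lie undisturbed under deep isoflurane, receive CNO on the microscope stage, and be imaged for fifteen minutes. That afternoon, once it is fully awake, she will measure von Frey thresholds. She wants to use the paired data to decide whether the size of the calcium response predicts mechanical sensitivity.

Flat thresholds could wrongly persuade her that astrocyte calcium is unrelated to sensitivity. In male rats, CNO given awake causes mechanical hypersensitivity, but the same dose under brief, deep isoflurane does not, even after full recovery, probably because touch and movement are missing during activation. Her mice might respond similarly. She should first dose DREADD and control-vector mice either awake and freely moving or under her imaging protocol, then compare von Frey changes from baseline at about 1.5 and 4.5 hours. Unless hypersensitivity survives that protocol, she should collect behavior in separate sessions with awake dosing.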